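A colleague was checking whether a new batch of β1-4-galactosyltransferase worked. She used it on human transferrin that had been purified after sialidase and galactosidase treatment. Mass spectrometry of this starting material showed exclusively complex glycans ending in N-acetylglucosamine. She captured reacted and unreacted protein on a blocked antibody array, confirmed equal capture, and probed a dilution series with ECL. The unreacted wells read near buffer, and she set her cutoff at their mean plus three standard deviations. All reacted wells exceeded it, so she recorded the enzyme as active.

Her conclusion is sound. An ECL cutoff becomes suspect when the supposed negative is a high-mannose yeast glycoprotein. Such material can bind ECL, as well as GSL-1 and EEL, and can raise the threshold above real positives. A mannose-rich sample can likewise be mistaken for a galactosylated one. The evidence for this is limited and varies between groups, so the practical safeguard is to check the control's binding against buffer.

Here, the starting protein carries only complex glycans, and the transferase cannot turn them into high-mannose ones. That source of ambiguity is absent from both control and product. Her negative is also the test protein itself with galactose removed, and it reads near buffer.

The ordinary calculation therefore stands: take the mean of the unreacted replicates, add three standard deviations, and compare reacted wells at equal capture where signal rises with input. The increase indicates galactose transfer, although it does not show that the reaction reached completion. She can release the enzyme batch without mannose probes or further digests.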